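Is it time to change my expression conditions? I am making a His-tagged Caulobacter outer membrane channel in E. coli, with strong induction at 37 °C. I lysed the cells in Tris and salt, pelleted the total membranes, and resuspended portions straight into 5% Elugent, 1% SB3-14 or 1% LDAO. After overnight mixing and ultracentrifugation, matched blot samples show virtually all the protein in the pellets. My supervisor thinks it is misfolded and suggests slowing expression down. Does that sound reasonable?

What an insoluble band means depends on what the membranes met before extraction. If they were first stripped with sarkosyl, a recombinant porin can remain in the pellet because of that treatment, even in a detergent that would have released it from untreated material. In that situation you would repeat the extraction on total membranes before blaming expression.

Your membranes went straight from plain buffer into the test detergents, so that explanation does not apply. Misfolding or aggregation is a reasonable working diagnosis, and I would follow your supervisor's advice.

Grow small cultures at about 18 to 25 °C with less inducer, and check that the construct has a signal peptide suitable for E. coli. Clear each lysate at low speed before collecting membranes, and blot that first pellet to look for inclusion bodies. Then repeat your existing extraction screen. Insolubility alone does not prove misfolding, so once you can purify some protein, examine its oligomeric state and compare unheated with boiled gel samples. If it remains aggregated, consider refolding from inclusion bodies.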